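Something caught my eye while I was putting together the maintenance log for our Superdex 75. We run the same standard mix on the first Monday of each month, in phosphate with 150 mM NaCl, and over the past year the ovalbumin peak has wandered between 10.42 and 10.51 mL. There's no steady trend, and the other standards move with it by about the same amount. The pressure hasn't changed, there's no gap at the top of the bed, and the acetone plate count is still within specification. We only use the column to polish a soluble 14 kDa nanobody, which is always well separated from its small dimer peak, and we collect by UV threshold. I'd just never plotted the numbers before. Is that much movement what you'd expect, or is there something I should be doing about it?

Yes, that much movement is normal, and there's nothing you need to fix. A spread of 0.09 mL is less than 1% of the elution volume, or about two drops, which is good reproducibility over a year.

When all the standards move together by the same amount, it usually reflects small differences in injection, pump delivery or room temperature. The spacing between the peaks is preserved, so the separation is the same. With steady pressure, an intact bed and a plate count within specification, you have good evidence that the column is healthy. Collecting by UV threshold also means that your fractions follow the nanobody wherever it elutes.

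I'd keep the monthly standard and your usual cleaning schedule, and write something like "ovalbumin 10.42 to 10.51 mL over 12 months, no trend, no action required" in the log. Now that you have the plot, add lines at the mean plus and minus three standard deviations, so that anyone can judge a new run at a glance. It's also handy to keep a recent nanobody trace beside it as a reference for the separation you actually care about.

I'd only look again if you saw a sustained drift in one direction, a repeatable result outside those lines, rising pressure, or broader peaks with the dimer starting to merge into the monomer. Until then, carry on using it as you are.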